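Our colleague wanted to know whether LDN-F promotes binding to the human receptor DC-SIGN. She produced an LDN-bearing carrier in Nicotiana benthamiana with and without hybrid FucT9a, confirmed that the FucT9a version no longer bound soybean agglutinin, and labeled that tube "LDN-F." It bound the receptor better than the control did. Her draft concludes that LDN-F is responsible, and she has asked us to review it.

The conclusion depends on a tube label that has not been verified. Lectin binding disappears whether GalNAc is masked or absent, and hybrid FucT9a can produce substantial fucosylated terminal GlcNAc beside modest amounts of LDN-F. Because DC-SIGN recognizes fucose, either product could contribute.

She should blot both preparations with anti-LDN-F, treating weak staining as a warning. For proportions, she needs mass spectra of PNGase A-released glycans before and after simultaneous β-N-acetylglucosaminidase and β-N-acetylhexosaminidase treatment. The control's antennae should disappear completely. Both fucosylated products will persist, separated by the 203 Da of GalNAc. Dividing each peak by total glycan intensity after treatment gives approximate shares, which belong separately in the paper.

We also recommend repeating the receptor assay with carrier made using schistosome FucTD or FucTE. These suppress lectin binding too, but should give predominantly LDN-F without detectable fucosylated GlcNAc. Support for that expectation is limited to one carrier and host, so the new material needs spectra as well. For now, she can attribute the increased binding only to the FucT9a-modified preparation.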